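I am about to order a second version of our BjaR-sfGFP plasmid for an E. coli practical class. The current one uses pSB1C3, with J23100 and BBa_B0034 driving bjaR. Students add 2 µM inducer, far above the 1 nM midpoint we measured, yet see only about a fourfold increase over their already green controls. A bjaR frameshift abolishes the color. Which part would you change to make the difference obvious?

Swap the ribosome-binding site of bjaR for BBa_B0033, cutting translation nominally a hundredfold, and keep sfGFP translation strong. Your strong promoter and high-copy vector probably produce enough surplus BjaR to activate without inducer and hold down induced output. Expect paler controls and possibly brighter induced tubes, whereas adjusting sfGFP would shift both together. The midpoint will rise, but 2 µM leaves ample room. Order an even weaker version with an inefficient start codon too, titrate both against the original, and keep the best contrast whose midpoint stays below about 100 nM.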